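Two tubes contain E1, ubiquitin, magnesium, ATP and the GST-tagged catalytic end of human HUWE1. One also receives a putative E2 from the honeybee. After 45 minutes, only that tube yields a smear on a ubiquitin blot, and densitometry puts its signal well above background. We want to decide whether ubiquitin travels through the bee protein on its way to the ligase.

As rough bookkeeping, let B be background, P the signal caused by the E2's presence, and T the signal requiring its chemistry. Then:

Complete reaction = B + P + T.

Reaction without E2 = B.

Their difference is P + T, which can be positive when T is zero, however often we repeat it. We cannot assume P is zero, because this kind of HUWE1 fragment can smear with an unchargeable variant. The evidence is slight, so we measure P ourselves.

A folded, unchargeable catalytic cysteine-to-alanine mutant, matched in purification and concentration, gives B + P. Therefore:

T ≈ wild-type signal − mutant signal.

Interpreting T as transfer also requires the intermediate. With E1, ubiquitin and Mg-ATP alone, the E2 must form a reduction-sensitive band about 8.5 kDa higher.

Charging and a cysteine-dependent smear together support transfer. Signals need not add linearly, so a smearing mutant leaves the question unresolved.

For a Ubc13-type protein, the variant partner affects both measurements. Omit it during charging, run ligase reactions with and without it, and count monoubiquitination and free chains before setting T to zero.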